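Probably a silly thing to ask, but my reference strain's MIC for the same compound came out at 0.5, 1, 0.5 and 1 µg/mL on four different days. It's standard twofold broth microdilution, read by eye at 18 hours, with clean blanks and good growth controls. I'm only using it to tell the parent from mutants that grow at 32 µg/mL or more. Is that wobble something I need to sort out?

No, that is normal. Twofold broth microdilution is generally reproducible to within one dilution either way, and your results span just two adjacent wells. The true endpoint probably sits near 0.5 µg/mL, so small differences in inoculum or reading tip it one way or the other.

Your mutants grow at 32 times your highest parental MIC, so the wobble cannot confuse the two. Report the parent as 0.5 to 1 µg/mL, keep including it in each run, and carry on. I would only investigate if it began landing repeatedly outside about 0.25 to 2 µg/mL, starting with fresh compound stock and an inoculum check.

If you only need a yes or no for many isolates, a single well at 8 µg/mL plus a drug-free control will save time and compound.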